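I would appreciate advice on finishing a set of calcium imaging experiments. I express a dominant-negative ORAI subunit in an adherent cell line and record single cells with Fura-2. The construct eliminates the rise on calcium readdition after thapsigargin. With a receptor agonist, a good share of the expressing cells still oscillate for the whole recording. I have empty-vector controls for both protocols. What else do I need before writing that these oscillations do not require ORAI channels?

You need to see how your cells respond to that agonist when entry really is zero. Eliminating the readdition signal shows only that influx is too small for Fura-2 to detect. A supply that small appears able to top up the stores and maintain spiking.

Begin with the comparison that matters most. Find an agonist concentration at which most vector cells oscillate. In 2 mM Ca2+, record vector cells, mutant cells and a zero-entry group in the same session. For the last, use 5 µM Gd3+ or delete all three ORAI isoforms. Deleting ORAI1 alone is insufficient. If you compare mutants, match their expression.

Second, apply 5 µM Gd3+ to the oscillating mutant cells. If they stop, residual entry was probably supporting them, and you should drop the claim. A triple knockout should be unaffected by this addition, which helps check the blocker's specificity.

Third, follow the agonist recordings with thapsigargin, so you can relate spiking to maximal entry cell by cell.

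Fourth, sort the traces. Oscillating cells spike repeatedly and return to baseline, plateau cells hold at least a quarter of their initial peak for five minutes, and nonresponders spike once at most. Give all three fractions for each coverslip and the frequency among oscillators. Lowering entry can move cells from plateaus into oscillations, which disguises inhibition.

Finally, repeat any condition that runs down in 1 mM Gd3+. This traps calcium by blocking extrusion as well as entry, so restored oscillations indicate working release and reuptake.

I cannot predict your result. ORAI1-E106Q may leave HEK293 cells oscillating, whereas it largely silences HSG salivary cells. Evidence for persistence with mutants covers only about 15 minutes of carbachol in HEK293 cells, and the influx itself was inferred. Your claim becomes reasonable only if spiking also survives in the zero-entry group.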